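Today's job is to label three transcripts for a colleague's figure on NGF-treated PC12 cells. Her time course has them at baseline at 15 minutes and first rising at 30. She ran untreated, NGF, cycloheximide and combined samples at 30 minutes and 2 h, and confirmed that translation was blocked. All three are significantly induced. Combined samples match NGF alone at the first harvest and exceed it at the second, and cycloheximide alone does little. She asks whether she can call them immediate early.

Resistance would worry me if it came only from a late harvest, when RNA that was initially held back could have caught up. Her 30-minute samples coincide with the first rise, though, so there was no earlier induction in which suppression could hide.

I can read this normally. Inhibition, 1 − (combined − untreated)/(NGF − untreated), is about zero at onset and negative later, below the conventional 20% cutoff both times. The later overshoot is ordinary superinduction. I'll label all three immediate early and put the sampling times in the legend. She needs no further samples.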